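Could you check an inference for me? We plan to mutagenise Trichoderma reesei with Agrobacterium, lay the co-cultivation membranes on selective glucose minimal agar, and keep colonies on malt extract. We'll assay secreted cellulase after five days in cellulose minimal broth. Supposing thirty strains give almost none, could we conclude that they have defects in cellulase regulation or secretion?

Your inference relies on growth in company as evidence of self-sufficiency. When the surroundings provide an input, the condition with nothing added is already treated, and the input looks dispensable. Protein chemists meet this when they engineer two cysteines for a crosslinker to join: the untreated protein can behave as though linked, probably because the pair bonds by itself.

On your membranes, the unplanned providers would be bacteria and untransformed hyphae. A mutant unable to make an amino acid might live off them, flourish on malt extract, and then starve alone in the assay. You would count it as a cellulase mutant.

In Fusarium, minimal selection after co-cultivation can recover strains that cannot grow on that medium alone, possibly through such feeding. For Trichoderma this is a suspicion, but your screen would concentrate any such strains, so you can't draw that conclusion until you test for them.

Take each hit through a single spore on rich medium and verify that it is free of bacteria. Spot equal numbers of washed spores separately on malt extract, glucose minimal and cellulose minimal agar, with the parent for comparison, and allow about a week. Where growth fails on both minimal media, try amino acids, vitamins and nucleobases. A supplement that restores both biomass and cellulase points to a nutritional defect.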